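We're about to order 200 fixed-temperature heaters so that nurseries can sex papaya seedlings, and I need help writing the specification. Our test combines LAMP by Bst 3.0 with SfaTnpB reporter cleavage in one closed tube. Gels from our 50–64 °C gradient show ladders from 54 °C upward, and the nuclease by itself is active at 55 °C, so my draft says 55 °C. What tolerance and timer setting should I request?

Hold the order, because at 55 °C your tubes may amplify yet stay dark. Ladders and nuclease-only activity both point too hot. A working nuclease cleaves so many reporters that invisible amounts of product suffice. Rescan the full reaction across 42–54 °C, scoring fluorescence above blanks. Reduce primers and polymerase if they hinder cleavage, then find which temperature consistently detects your weakest standard. Something near 48 °C for 40 minutes is likely, though your primers may differ. Specify a tolerance whose extremes both detect that standard within the timer setting.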